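Twenty weeks or so is how long cultured brain slices from normal mice can take to show neuron loss from scrapie. I read today that an endpoint adapted from faster slices, which overproduce prion protein, finds them undamaged, even though degeneration is on its way.

I also read about Toxoplasma with faulty mitochondrial DNA repair. Under the drug atovaquone, survivors grow too slowly to clear visible patches in host cells within the usual week. They get counted as dead, although patches appear by about day twelve.

The biology is unrelated, but each time the observer stops watching when a faster case would have finished.

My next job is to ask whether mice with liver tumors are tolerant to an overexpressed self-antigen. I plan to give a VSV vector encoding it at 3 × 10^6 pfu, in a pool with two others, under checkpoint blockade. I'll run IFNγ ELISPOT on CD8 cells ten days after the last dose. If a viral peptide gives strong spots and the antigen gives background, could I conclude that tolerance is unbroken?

I'd be claiming that something cannot happen from one look, timed for something else. One look can't separate "never" from "not yet". The antiviral cells are my overproducing slices or briskly growing parasites, and the self-reactive cells may be the slow ones. My error would run toward overstating tolerance. The strong viral wells would encourage it, though they show only that vaccination and the assay worked. And unlike a parasite culture, a harvested mouse can't be given longer, so I need extra animals from the outset.

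Against a tumor self-antigen carried by VSV, CD8 responses can expand between days 10 and 30, going from undetectable to positive at this pooled dose. Rare precursors might explain it, but that is unproven, and other antigens may differ. I'll assign a day 30 cohort in advance, with its own irrelevant-antigen controls, and record deaths, since survivors tend to respond more strongly. Before I write "tolerant", I'll also test the vector alone at 10^7 pfu, and sample later still if counts are borderline but rising.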